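A lead acetate strip blackens above cultures of one type of *Campylobacter fetus*, a cattle bacterium, because they release hydrogen sulfide. Slow producers leave it white at the standard three-day reading and get assigned to the wrong type, although most darken it by day five.

Likewise, some cancer lines seem indifferent to an inhibitor of the enzyme MTAP at six days, when a sensitive line has responded. By twelve they are highly sensitive, having possibly compensated at first with extra enzyme. Both tests let quick responders decide when everyone is judged.

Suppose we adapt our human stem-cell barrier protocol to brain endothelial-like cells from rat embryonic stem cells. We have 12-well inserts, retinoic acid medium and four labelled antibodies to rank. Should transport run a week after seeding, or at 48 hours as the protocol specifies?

The human cells supply the deadline here, and the rat cells could be the slow producers. An unfinished barrier would leak like a white strip reads, as a failure, and would make all four antibodies look permeable.

For rat cells this is only a suspicion. Their mouse counterparts, however, have an electrical resistance of about 140 Ω·cm² on day 3 and need a week to reach 350–400. Choose the later date provisionally, and check it.

1. Coat with 80 µg/mL collagen IV and 20 µg/mL fibronectin, which gives mouse cells over twice the resistance of laminin-511.
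2. Feed daily, maintaining 10 µM retinoic acid.
3. Follow resistance in a pilot through day 11, keeping inserts that start low.
4. Run transport on the plateau you find, which for mouse cells falls within days 5–10.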